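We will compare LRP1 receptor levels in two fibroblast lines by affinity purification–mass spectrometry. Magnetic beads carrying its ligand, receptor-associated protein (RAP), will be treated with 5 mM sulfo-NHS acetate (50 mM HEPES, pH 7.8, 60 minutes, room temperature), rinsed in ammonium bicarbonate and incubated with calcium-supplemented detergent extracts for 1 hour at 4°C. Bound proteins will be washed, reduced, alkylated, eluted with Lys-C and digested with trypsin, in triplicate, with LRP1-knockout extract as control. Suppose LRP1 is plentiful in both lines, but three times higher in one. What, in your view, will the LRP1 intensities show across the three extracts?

For intensity to track abundance, LRP1 must dissolve, bind RAP, survive washing and be released as peptides. Detergent should extract it similarly from both lines, and calcium keeps its ligand-binding repeats folded. The critical step is capture.

Sulfo-NHS acetate converts accessible lysines into neutral amides, which protects a bead-bound ligand from Lys-C. Many affinity reagents tolerate this because their binding does not depend on lysines. RAP's binding does. Each LRP1 repeat that engages it forms a calcium-organised acidic pocket around a positively charged lysine side chain, with Lys256 and Lys270 in RAP's third domain especially important. These residues are exposed, and an hour with 5 mM reagent at pH 7.8 should modify most of them. RAP's other domains also bind through lysines and offer little rescue. Since tight binding requires several simultaneous contacts, even incomplete acetylation should sharply reduce affinity. Ammonium bicarbonate quenches leftover reagent but cannot reverse the modification.

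Most LRP1 will therefore remain in the unbound extract, and weakly held receptor will leave in the washes. Reduction, alkylation and digestion will then act mainly on background proteins. Bead saturation could compress a threefold difference with active RAP, but is secondary when so little receptor binds at all.

LRP1 intensities will most likely be absent or near background in all three extracts, with both lines resembling the knockout and no reliable threefold ratio. The remedy is to omit acetylation and either accept the extra RAP peptides or elute LRP1 with EDTA before digestion, exploiting its calcium dependence. Blotting input, unbound and eluted fractions from treated and untreated beads would confirm where the receptor went. With unmodified RAP in excess, the lines should differ roughly threefold and the knockout should stay at background.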